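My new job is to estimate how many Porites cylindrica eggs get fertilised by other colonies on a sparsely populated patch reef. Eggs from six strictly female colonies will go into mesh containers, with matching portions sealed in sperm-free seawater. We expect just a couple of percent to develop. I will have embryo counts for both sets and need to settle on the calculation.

Low fertilisation in mesh reminds me of Platygyra daedalea, whose bundles can self while sealed controls stay blank. That requires a mother that also makes sperm. My donors are strictly female, so their eggs meet no self sperm and there is no selfing to hide. Genotyping larvae would add nothing to this estimate.

I'll divide embryos by eggs scored for each container and use the sperm-free portions to check for contamination during handling. Then I'll subtract any background and report the result as fertilisation by other colonies, with the variation among females.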